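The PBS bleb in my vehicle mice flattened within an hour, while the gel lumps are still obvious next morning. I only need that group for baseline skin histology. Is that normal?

Yes, that's normal. A small PBS bleb spreads and is absorbed quickly, often within an hour, while a gel holds its water and stays put. Your vehicle group is fine for baseline skin histology.

Since there won't be a lump to guide you at harvest, circle each site with a skin marker and refresh it as needed. Collect that skin at the same time point and from the same region as in the gel mice.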